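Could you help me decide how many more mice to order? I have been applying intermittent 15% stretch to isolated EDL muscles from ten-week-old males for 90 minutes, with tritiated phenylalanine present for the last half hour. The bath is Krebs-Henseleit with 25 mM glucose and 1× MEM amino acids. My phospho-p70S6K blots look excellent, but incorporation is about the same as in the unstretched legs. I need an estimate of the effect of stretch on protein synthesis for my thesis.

Switch the bath to high-glucose DMEM (25 mM glucose) before you enlarge the experiment. Even with your supplements, Krebs-Henseleit can hide the whole synthesis response while letting p70S6K respond, so those blots cannot vouch for it. Nobody has identified which DMEM ingredient matters, which makes adding a single nutrient to your buffer a gamble.

Run a small pilot with your existing stretch program. Preincubate for 30 minutes at 37 °C under 95% O₂/5% CO₂, and renew the DMEM every half hour. Label for the last 30 minutes with 10 µCi/mL ³H-phenylalanine at 2.7 mM total phenylalanine, counting the 0.4 mM already present. Divide cpm per mg of washed, acid-precipitated protein by medium cpm per nmol phenylalanine, and then by 0.5 hours. Repeat your blots and signaling controls in DMEM too.

The evidence for this choice comes from one laboratory, and a small effect in buffer is still possible. Check that incorporation itself rises in your pilot, then base the mouse order on that difference and its variance.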